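A neurobiologist would naturally expect the surface profile that isolates glial progenitors from spinal cord to isolate them from embryonic dorsal forebrain. There, however, neurons share the profile and make up most of the harvest, as a separate neuronal stain reveals.

A flatworm researcher might likewise count every cell expressing nanos as a germ cell. Near a hatchling's future ovaries, many lack the confirming marker piwi-1 and are probably somatic. In both cases, changing the tissue or age brings new cells under an old label.

**Exercise**

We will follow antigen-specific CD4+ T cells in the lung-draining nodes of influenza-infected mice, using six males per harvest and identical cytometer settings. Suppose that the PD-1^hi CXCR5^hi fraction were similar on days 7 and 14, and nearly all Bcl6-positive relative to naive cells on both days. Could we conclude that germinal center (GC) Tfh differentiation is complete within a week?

**Solution**

One definition is being stretched over two stages, and passing the same threshold need not make two populations alike. The high gate matches the sorting profile or nanos, while the first week supplies the unfamiliar setting. We risk declaring maturation finished too soon. The flatworm remedy needs adjusting, though: a second marker scored as present or absent won't suffice, because both stages express Bcl6.

The conclusion is therefore unsupported. In this infection GCs begin after day 7, and earlier high-gate cells can resemble intermediate PD-1+ CXCR5+ cells in Bcl6 content, with a large rise in that gate by day 14. Because other groups' results are mixed, test this using Bcl6 mean fluorescence intensities:

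(high gate − naive) / (intermediate gate − naive)

The index should be about 1 before GCs and well above 1 at their peak. Report raw intensities too. Reserve the name GC-Tfh for samples with a clearly raised index, GC B cells, and GL7+ IgD-negative areas in matched sections.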